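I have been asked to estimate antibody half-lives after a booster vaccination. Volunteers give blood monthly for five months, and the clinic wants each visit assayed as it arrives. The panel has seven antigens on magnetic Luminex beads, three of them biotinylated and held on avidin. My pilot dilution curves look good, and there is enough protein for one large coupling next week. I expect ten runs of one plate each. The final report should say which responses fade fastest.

A half-life is ln(2) divided by the decay rate, so anything that changes signal over time enters my answer. If I refrigerate the batch, bead age will track time since vaccination. An antigen losing signal would mimic waning, while one gaining signal would look durable. One plate factor cannot undo both, and my biotinylated antigens are the likeliest to move.

I will therefore freeze single-run aliquots at −80°C, in the dark, as soon as blocking ends. Ordinary storage buffer will do. Each region needs 96 × 500 × 1.25 = 60,000 beads per tube, and I will make fourteen tubes to cover checks and repeats.

One tube per region stays refrigerated for comparison with a thawed tube after 24 hours. Triplicate positive-serum dilutions should overlap, with a between-condition CV generally below 10%. Any antigen that fails will need small fresh couplings, so I should reserve some protein.

Each tube gets thawed once. Five months fits the six-month working limit, but that limit rests on one laboratory's practice. I will chart freshly thawed control serum from every plate, antigen by antigen, before fitting any decay slopes.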